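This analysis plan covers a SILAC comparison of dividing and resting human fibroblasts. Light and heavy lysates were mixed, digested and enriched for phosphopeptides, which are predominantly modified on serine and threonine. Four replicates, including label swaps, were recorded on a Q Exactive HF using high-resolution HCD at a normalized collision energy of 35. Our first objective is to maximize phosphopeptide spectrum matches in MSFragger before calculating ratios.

The collision energy of 35 matters most, because few fragments will still hold phosphate. We will therefore keep the SILAC labels but search phosphate exclusively through labile S/T/Y offsets (0, 79.96633, 159.93266 and 239.89899), with delta mass localization and a fragment remainder of −18.01056. Variable phosphate will be disabled even for multisite peptides, since adding intact forms tends to cost matches at this energy. The gain for SILAC is not established, so we will also search one replicate with offsets plus variable phosphate, holding the three-phosphate limit and 1% false discovery rate constant.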